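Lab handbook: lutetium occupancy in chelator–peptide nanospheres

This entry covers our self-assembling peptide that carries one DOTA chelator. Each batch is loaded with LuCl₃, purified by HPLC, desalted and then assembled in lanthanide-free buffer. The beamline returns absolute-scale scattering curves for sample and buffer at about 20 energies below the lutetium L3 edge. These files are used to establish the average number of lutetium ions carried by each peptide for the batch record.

Use the conventional homogeneous-sphere fit for these batches. An extra salt phase is called for when particles form in excess lanthanide chloride and may trap it, making binding look far too high. Our spheres assemble only after free metal has been removed, and DOTA releases lutetium extremely slowly. The resonant signal therefore belongs to the peptide complex.

1. Subtract the buffer, then solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R point by point in q. Lutetium's f′ and f″ vary with energy, which allows the ordinary, cross and resonant contributions to be separated.

2. Test whether I_R ≥ I_C²/I_S. Physical data must meet this condition, so a clear failure signals a measurement or processing error.

3. Set up spheres containing only peptide·Luₓ and water. Give them lognormal radii, because assembly produces a range of sizes.

4. Convert the complex's volume fraction φ, density d and formula mass M into n = φdN_A/M, in Å⁻³. For Z electrons per complex, write Δρ = nZ − 0.334φ and n_Lu = xn. These expressions connect composition to contrast against water.

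5. Refine x, d, φ, particle concentration N, mean radius and width against I_S = Δρ²P, I_C = Δρ·n_Lu·P and I_R = n_Lu²P in a single run. Use P = rₑ²N⟨V²F²⟩, where rₑ is the classical electron radius, V is sphere volume and F is normalized amplitude. Joint refinement matters because the curves' relative heights carry the loading information.

6. Trace chi-squared across x, reoptimizing the other parameters within sensible limits. Record x and those limits, since the assumed density affects the estimate.

7. Compare the implied bound metal with the amount used for loading, which it cannot exceed. With one chelator per peptide, expect x near or below one.

8. Collect, wash and redisperse a pellet, and measure lutetium by ICP-OES and peptide by ultraviolet absorbance. This ratio is independent of the scattering model, so enter it as the batch value whenever the fit is imprecise.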